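# Antigen binding can release captured antibodies from a biosensor

In biolayer interferometry, some antibodies leave protein A or Fc receptor sensors faster once they bind antigen. An antibody-loaded reference in buffer misses this extra loss, so subtracting it undercorrects. On protein A, the trace rises, flattens and falls, and a run stopped on the flat part resembles equilibrium. On Fc receptors, it can fall with little initial rise. The loss can exceed the entire antigen signal, within minutes on an Fc receptor or a couple of hours on protein A.

Screen each new antibody–antigen pair before trusting capture kinetics, and move affected pairs to covalent coupling.

To screen, dip equally loaded sensors into your highest antigen concentration (10–20 µg/mL is workable), an unrelated protein and buffer, alongside an unrelated antibody in antigen, for two hours on protein A or 5–10 minutes on Fc receptors (at pH 6.0 for FcRn). If only the matching pair's raw trace falls faster than the buffer reference, treat the pair as affected, and take a drop below the reference as confirmation of release.

Covalent coupling to amine-reactive sensors avoids relying on Fc binding. It is workable, though not shown to give better constants, so confirm that the fall disappears. If you must use capture, first try short associations at low antigen concentrations, although these may only hide the bias.

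For comparisons only, you can fit the reference-subtracted association as

S(t) = α[Rm − L(1 − exp(−kloss·t)) + D(t)],

where α = 1 − exp(−(kon·C + koff)t). Here C is antigen concentration, Rm is the loss-free amplitude, L is the antibody-loading signal, kloss is the complex's release rate, and D is the reference's decline. Fix koff from covalent measurements, and expect sensitivity to starting values.

In affected pairs, antigen binding weakens retention, possibly by changing the antibody's shape or by physically obstructing Fc binding. Even antibodies sharing a subclass and target can behave differently.

On an Octet RED384, release from protein A occurs with some IgG1 antibodies and a VHH–mouse IgG2a Fc fusion, with NECL-5, CSF1R or AXL as antigen. Release from FcRn, FcγRIa and FcγRIIIa is established more narrowly, for an IgG1 against NECL-5, and ELISA can miss the FcγRIa effect. Check before relying on other capture surfaces or instruments.

By default, screen first, keep ordinary capture and buffer subtraction for pairs that pass, and couple the rest covalently.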